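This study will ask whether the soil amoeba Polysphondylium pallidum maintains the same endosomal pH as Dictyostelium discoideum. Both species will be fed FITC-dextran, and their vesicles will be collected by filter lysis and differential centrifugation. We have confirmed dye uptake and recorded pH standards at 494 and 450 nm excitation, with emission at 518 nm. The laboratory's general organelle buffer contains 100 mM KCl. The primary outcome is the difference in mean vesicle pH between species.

The general buffer will be replaced because it could create an apparent species difference. Dictyostelium vesicles can aggregate and lose protons when isolated above approximately 25 mM monovalent ions, and subsequent ATP may not reacidify them.

Lysis and all spins will use 210 mM sucrose, 20 mM HEPES, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM fresh dithiothreitol, titrated to pH 7.3 with Tris to avoid further potassium or sodium. Samples will stay cold, at constant sucrose, without density-gradient purification. Pellets will be read promptly in this medium supplemented with 1 mM ATP and 10 mg/ml bovine serum albumin.

Support for the salt limit is mixed across laboratories, and it may not extend to Polysphondylium. We will therefore first run a KCl series at fixed osmolarity for each species, recording pH and inspecting for aggregates.

Blank-corrected 494/450 ratios will be converted to pH, with 2 µM nigericin serving as the collapsed-gradient control. We will report the species difference and its confidence interval, treating independent cultures as replicates.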